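Whatever changes between observations can erase the evidence you wanted.

Two T cell receptors of unequal sensitivity can produce identical amounts of the activation marker CD69 overnight. The marker approaches a ceiling, letting the weaker receptor catch up, so the gap is better seen at four hours.

In mixed blood cultures, low oxygen reduces natural killer cells' interferon output on day three. By day seven the difference reverses, probably because the dividing controls lose output. Both late readings conceal an earlier state.

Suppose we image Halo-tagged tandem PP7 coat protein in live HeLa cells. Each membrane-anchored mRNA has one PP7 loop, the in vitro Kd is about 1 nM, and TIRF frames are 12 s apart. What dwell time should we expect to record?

Long blind intervals let a state end and be replaced unseen. The match is in timing, not mechanism:

| Immune cultures | Imaging |
|---|---|
| Early difference | One binding visit |
| Long incubation | Gap between frames |
| Converging readings | Refilled loop resembling an undisturbed one |

Suspect an inflated dwell. In U2OS cells, despite nanomolar affinity, visits average only about 3.6 s and recur on the same mRNA. HeLa cells need their own measurement, and one earlier image won't supply it. Label sparsely, pilot frames every 0.3 s, and barely bridge gaps. If disappearance is dissociation, dwell should resist changes in laser power and shorten with a weaker loop. Score recruitment separately, as any visit of at least 8 s within five minutes.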